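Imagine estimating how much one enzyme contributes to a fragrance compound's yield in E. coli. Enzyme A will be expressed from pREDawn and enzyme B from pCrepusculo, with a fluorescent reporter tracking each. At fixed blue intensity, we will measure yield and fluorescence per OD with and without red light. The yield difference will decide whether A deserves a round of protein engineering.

For small changes, Δyield ≈ aΔA + bΔB, where a and b are each enzyme's effect per unit. Thus Δyield/ΔA ≈ a + bΔB/ΔA, which isolates a only if the second term vanishes. In CmpX13 reporter cells, pCrepusculo's signal is higher with red than without when pREDawn is present, by an unresolved mechanism. So ΔB cannot be assumed zero. Remove that term by using inverter-free pREDusk under moderate blue, accepting red-off control and about sevenfold less maximal A. Verify by reading both reporters over a red-by-blue intensity grid. Estimate a with pREDusk, unless pREDawn is needed and passes in triplicate.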